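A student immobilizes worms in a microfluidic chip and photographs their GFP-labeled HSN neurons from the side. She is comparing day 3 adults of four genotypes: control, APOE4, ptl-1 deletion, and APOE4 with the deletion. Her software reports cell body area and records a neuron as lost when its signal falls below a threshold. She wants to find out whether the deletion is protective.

Question 1. Why might her software give the wrong answer?

Answer. The deletion alone enlarges the apparent soma without increasing bagging, and both it and APOE4 dim GFP. Living cells could therefore be labeled swollen or lost. Absence needs independent confirmation, such as DIC imaging on slides.

Question 2. What should she measure?

Answer. She should classify proximal axon paths in 80–100 animals per genotype, sterilized with FUdR from mid-to-late L4 to prevent larval distortion. Healthy axons head ventrally, directly or after one anterior leg. Those with extra square corners, atypical diagonals or anterior hooks are abnormal and often longer. She should compare their share by chi-squared test. Blebbing, beading and loss, which show up less consistently, need separate blind scoring.

Question 3. How can she tell that crooked axons reflect adult decline?

Answer. They should be rare at L4, become commoner after day 1, and parallel bagging in fertile siblings across genotypes. Only one laboratory's work supports this link, so she should verify it on her chip. Even then, crookedness does not demonstrate death.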